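A little ball of lab-grown retina can take weeks to respond strongly to a morpholino, a molecule that makes cells omit part of an RNA. Slow penetration may be one reason. Harvest after a few days, as you would with flat cultures, and you'll reject a useful reagent.

Now picture laboratory E. coli mutants spread around a spot of sulfonamide. The resistant ones grow very slowly there, so the two-day inspection that suits most antibiotics finds a bare zone. You need about a week. Both times, a borrowed timetable turns "not yet" into "never".

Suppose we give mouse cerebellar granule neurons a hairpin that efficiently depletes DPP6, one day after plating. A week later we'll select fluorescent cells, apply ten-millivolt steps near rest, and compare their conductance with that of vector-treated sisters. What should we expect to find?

Again we're inspecting on a convenient date, when a lagging response can pass for none. Our hairpin is the morpholino, and our conductance change is the colony yet to appear. Expect an understated effect, perhaps small enough to dismiss.

The analogies won't give you the right date. That comes from rather limited experience with these neurons, which keep changing electrically through days 8–10. By two weeks they settle, and knockdown does much more, probably because they've matured. Sister cultures only correct for drift. So record on days 14–18 from plating, once your controls fire repetitively and their resting potential and input resistance hold steady.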